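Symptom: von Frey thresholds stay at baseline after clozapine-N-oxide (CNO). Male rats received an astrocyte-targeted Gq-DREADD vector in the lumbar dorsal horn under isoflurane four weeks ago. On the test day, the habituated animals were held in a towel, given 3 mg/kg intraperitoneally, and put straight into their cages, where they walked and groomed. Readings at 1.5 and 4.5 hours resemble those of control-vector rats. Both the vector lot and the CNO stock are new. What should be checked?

A hasty diagnosis would blame the isoflurane and leave a possible reagent failure undiscovered. Anesthesia matters when it covers the first minutes of astrocyte activation. Touch and movement are then missing, nociceptive synapses appear to weaken instead of strengthening, and hypersensitivity can fail to develop. Here the isoflurane was given four weeks earlier, and the rats walked and groomed straight after CNO. They had the necessary input, so keep the dosing procedure and troubleshoot as usual.

1. Stain lumbar sections for the receptor's tag and an astrocyte marker. Confirm expression in the segments and side serving the tested paw.
2. Recheck the CNO calculation, solubility and injection technique, and prepare a fresh solution.
3. Check filament calibration, and confirm that baselines leave room for a fall.
4. Repeat with a blinded tester, including rats with a previously validated vector lot if available.

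Subtract the mean control-vector change from baseline from the mean DREADD change. If all checks pass and the confidence interval excludes a meaningful drop, report a negative result for this preparation.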